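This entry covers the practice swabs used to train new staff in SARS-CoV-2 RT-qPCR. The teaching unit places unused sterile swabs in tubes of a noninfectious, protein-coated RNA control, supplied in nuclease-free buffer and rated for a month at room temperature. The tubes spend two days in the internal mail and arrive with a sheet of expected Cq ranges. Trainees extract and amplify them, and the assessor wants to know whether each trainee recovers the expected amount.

Use the ordinary extraction procedure, adding proteinase K at the bench. The timing of that addition matters when real nasal swabs travel in plain water, because nasal RNases act during the journey and the tubes arrive infectious. For such specimens, tubes prefilled with 0.4 mg/mL proteinase K in water offer protection from collection onward and can be heated unopened. These practice swabs have never been in a nose, however. They hold a stable, noninfectious control in nuclease-free buffer, so neither reason for prefilling applies.

1. Check the label, seal and preparation date. The expected range holds only for intact tubes within their stated storage period.
2. Put on fresh gloves, clean the bench and use filter tips. Handling is the most likely way for RNases to enter this material.
3. Mix each tube, spin it briefly and withdraw the volume specified by the kit. Unequal input would shift Cq regardless of extraction skill.
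4. Add lysis buffer and proteinase K, and incubate as the kit directs. This releases the RNA from its protein coat when it is needed.
5. Bind, wash and elute the RNA, carrying a blank through alongside it. Keep the elution volume fixed so that concentrations are comparable, and use the blank to detect carryover.
6. Run RT-qPCR with a positive control and a no-template control. These help separate amplification faults from extraction faults.
7. Compare each Cq with the supplied range. At ideal efficiency, fold loss is 2^ΔCq, so a result 3.3 cycles late suggests about a tenth of the expected recovery. Review pipetting, washing and possible inhibition before repeating it.

Record a pass when the samples and controls meet their limits. A pass demonstrates bench technique only. It does not validate transport of patient specimens, since clean control material cannot reveal damage caused by nasal fluid.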